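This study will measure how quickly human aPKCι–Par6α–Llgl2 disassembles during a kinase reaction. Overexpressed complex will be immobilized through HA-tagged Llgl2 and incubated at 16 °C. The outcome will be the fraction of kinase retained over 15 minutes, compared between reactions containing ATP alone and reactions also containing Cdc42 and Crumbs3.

The primary analysis will use beads preloaded with 10 μM ADP and 10 mM MgCl₂. Without this treatment, ATP alone dismantles most complexes within minutes and masks regulator dependence, plausibly because ADP escapes during isolation.

Reactions will receive 100 μM ATP, with or without 1.4 μM Cdc42 Q61L, 100 μM GTPγS and 100 μM Crumbs3 C-terminal peptide. We expect substantial retention with ATP alone and complete release with regulators. Rates will be reported as specific to these bead conditions, and regulator dependence will be judged from the preloaded curves.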